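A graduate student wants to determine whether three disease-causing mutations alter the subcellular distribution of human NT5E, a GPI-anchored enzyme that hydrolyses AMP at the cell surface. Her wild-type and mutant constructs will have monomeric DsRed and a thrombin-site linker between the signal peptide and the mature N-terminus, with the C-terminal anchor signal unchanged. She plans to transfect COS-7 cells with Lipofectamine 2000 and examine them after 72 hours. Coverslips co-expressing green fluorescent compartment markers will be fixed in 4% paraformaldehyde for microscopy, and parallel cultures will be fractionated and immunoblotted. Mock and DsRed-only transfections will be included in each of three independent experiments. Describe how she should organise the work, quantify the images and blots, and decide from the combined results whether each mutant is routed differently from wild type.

NT5E enters the endoplasmic reticulum (ER) through its signal peptide, exchanges its C-terminal signal for a GPI anchor, and passes through the Golgi to the cell surface. Misfolded variants are usually retained in the ER and degraded. Her tag placement preserves both targeting signals. The tag or overexpression could slow export, but all constructs share these conditions, so the comparison holds provided that wild type reaches the surface and expression levels are matched.

In each experiment, she should transfect wild type, all three mutants and both controls side by side with equal DNA amounts. Separate coverslips should receive ER, Golgi and plasma membrane markers. Mock cells define background, while DsRed alone shows the distribution of free tag and checks bleed-through.

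She should collect confocal images from coded samples with fixed, non-saturating settings, sampling roughly 30 cells per condition within a common brightness range. For each cell, she should subtract background, measure the fraction of red signal at the plasma membrane, and calculate Pearson's correlation with the compartment marker.

For the blots, she should load equal cell equivalents and verify the fractions with markers such as Na/K-ATPase, calnexin and GAPDH. Using bands in the linear range, she should express full-length fusion in each fraction as a share of the total recovered, which separates altered distribution from reduced abundance. Any free DsRed band should be scored separately.

Each independent experiment supplies one mean per construct, giving n = 3. She can compare mutants with wild type by ANOVA blocked by experiment, followed by Dunnett's test, and report effect sizes with confidence intervals.

A mutant is routed differently if both methods show a reproducible shift, such as less surface signal with more ER overlap and more protein in ER fractions. Lower abundance with unchanged proportions suggests reduced expression or stability. Matching distributions indicate no detectable routing defect, while disagreement between methods leaves that mutant unresolved.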